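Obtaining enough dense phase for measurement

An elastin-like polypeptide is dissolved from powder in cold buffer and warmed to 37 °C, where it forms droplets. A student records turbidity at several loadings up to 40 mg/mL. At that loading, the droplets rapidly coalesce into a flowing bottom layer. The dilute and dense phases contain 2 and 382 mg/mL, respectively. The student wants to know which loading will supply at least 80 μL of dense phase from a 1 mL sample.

The ordinary mass balance answers this question. It becomes an unreliable guide to droplet growth when a sticky low-complexity domain stalls on dissolution, leaving tiny particles that do not fuse. In such a system, adding protein can reduce both droplet size and turbidity, and dilution is worth trying. Here the most concentrated sample coalesces into a flowing layer, which shows that growth proceeds freely.

Calculate the dense-phase volume fraction as (C − Csat)/(Cdense − Csat), where C is the total concentration and Csat and Cdense are those of the dilute and dense phases. At 40 mg/mL, the fraction is (40 − 2)/(382 − 2), or 0.10. One milliliter should therefore contain 100 μL of dense phase, leaving some margin for transfer losses.

The student should dissolve 40 mg to a final volume of 1 mL in the same cold buffer, warm it to 37 °C, let the layers separate, and collect the lower one with a positive-displacement pipette. The material must stay at that temperature during collection, because cooling changes the phase compositions.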